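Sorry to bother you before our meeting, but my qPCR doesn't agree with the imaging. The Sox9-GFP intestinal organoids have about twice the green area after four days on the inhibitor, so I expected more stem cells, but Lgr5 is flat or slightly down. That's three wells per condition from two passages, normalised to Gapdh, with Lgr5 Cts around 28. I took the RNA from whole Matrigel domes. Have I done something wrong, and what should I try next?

You probably haven't done anything wrong, because both results can be true. Sox9 is expressed in progenitors, Paneth cells and some other secretory cells as well as stem cells. Green area also increases when organoids simply grow or swell, whereas Lgr5 relative to Gapdh reflects the average across all cells. Whole domes are fine, and a Ct of 28 is usable.

My best bet is bigger organoids or more Sox9-positive progenitors, with no stem cell enrichment. Start with your existing images, dividing green area by total organoid area. If that ratio is unchanged, size explains it. If it rises, the cell mix may have shifted.

Next, use your remaining cDNA for Sox9, Olfm4 and Ascl2 (stem cells), Mki67 (proliferation) and Lyz1 (Paneth cells). Include Ly6a and Clu, especially if the organoids look round and cystic, since a regenerative state can retain Sox9 while losing Lgr5. Add Hprt or Tbp as a second reference in case the inhibitor changes Gapdh.

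To test stemness directly, wash out the inhibitor, count cells per well, replate equal numbers of live single cells, and count organoids after five to seven days. Aim for three passages, treating each as one replicate.

For the meeting, bring the area ratios and the qPCR plotted by passage. That's plenty for us to choose the next experiment.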